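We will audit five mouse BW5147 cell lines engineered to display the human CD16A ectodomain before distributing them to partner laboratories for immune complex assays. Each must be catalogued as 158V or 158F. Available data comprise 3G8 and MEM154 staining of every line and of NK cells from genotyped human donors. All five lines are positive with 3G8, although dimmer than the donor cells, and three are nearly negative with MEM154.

Catalogue assignments will rest on cDNA sequence spanning residues 48 and 158, with parental and no-reverse-transcriptase controls. Near-negative MEM154 results will not be scored as F, regardless of donor control performance. In NK-92 transfectants, V can escape clear detection despite positive 3G8 staining, probably through low receptor density. Whether this extends to BW5147 is uncertain, so we will interpret MEM154 only if verified V and F lines with matching host, culture conditions and approximate 3G8 signal separate reproducibly. Unsequenced lines will remain "CD16A-positive by 3G8; residue 158 undetermined."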